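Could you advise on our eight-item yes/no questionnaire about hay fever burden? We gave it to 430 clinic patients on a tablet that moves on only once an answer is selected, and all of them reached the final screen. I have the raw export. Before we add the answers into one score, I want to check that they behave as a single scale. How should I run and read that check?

Real answers scatter around their probabilities, and Rasch fit tests expect that scatter. Replacing blanks with the likeliest answer for each person and item removes it, which can get a true model rejected. Your tablet required every answer and everyone finished, so your table contains only real responses.

Go ahead as usual. Fit the Rasch model to all 430 patients and run Q1, which compares observed and expected item counts within score groups. Read a rejection as ordinary evidence of misfit, and inspect the items contributing most.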